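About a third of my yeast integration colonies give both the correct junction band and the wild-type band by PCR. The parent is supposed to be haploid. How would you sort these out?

Most likely these are mixed colonies, or you are picking up untransformed cells from the transformation plate. Restreak four to six on selective medium, then test two or three single colonies from each. Run both junctions and a PCR with primers outside the homology arms, alongside parent and no-template controls. If the wild-type band disappears, you're done. With markerless CRISPR, editing after the first division also gives mixed colonies, so expect some subclones to be purely wild type.

If both bands persist, consider a second copy of the locus. The parent may be diploid, which mating-type PCR will usually reveal when run beside known haploid and diploid controls. DNA staining and flow cytometry will also catch diploids carrying only one mating type. In that case, return to a verified haploid stock. If the parent is haploid, individual transformants may have diploidized or duplicated the region. Discard those, and suspect that you are disrupting an essential gene if no clone ever loses the wild-type band.

The integration or assay design can also produce this pattern. A single crossover with circular plasmid keeps the original sequence beside the insert, so gel-purify the donor or treat PCR products with DpnI if you intended a replacement. Check too that your wild-type primers can't amplify from the cassette or a paralog. Direct repeats flanking the insert can allow it to loop out, and because short products amplify preferentially, a few such cells can give a convincing band.

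If the other two thirds include clones with both correct junctions and no wild-type band, I would simply restreak three of those, sequence across the insert and freeze them. Use purified genomic DNA for that final check, since long products often fail in colony PCR, and confirm growth on glycerol to avoid carrying a petite forward. The ambiguous colonies are only worth chasing if clean ones are scarce, though the parent's ploidy is worth checking once before you build more strains.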